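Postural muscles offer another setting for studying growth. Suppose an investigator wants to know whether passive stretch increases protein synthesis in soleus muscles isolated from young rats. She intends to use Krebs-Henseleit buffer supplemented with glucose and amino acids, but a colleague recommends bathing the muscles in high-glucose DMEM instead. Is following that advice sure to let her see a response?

For extensor digitorum longus from young male mice, yes: with intermittent 15% stretch, synthesis rises in DMEM at 60 to 90 minutes. In supplemented buffer, that muscle activates mTOR with no detectable gain in synthesis. For rat soleus, success is not assured, because the pattern is established only in the mouse preparation. A phosphorylation blot cannot settle the matter. She should start with high-glucose DMEM at 37 °C, gassed with 95% O₂ and 5% CO₂ and renewed half-hourly, and confirm the response by comparing ³H-phenylalanine incorporation between stretched and resting muscles.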